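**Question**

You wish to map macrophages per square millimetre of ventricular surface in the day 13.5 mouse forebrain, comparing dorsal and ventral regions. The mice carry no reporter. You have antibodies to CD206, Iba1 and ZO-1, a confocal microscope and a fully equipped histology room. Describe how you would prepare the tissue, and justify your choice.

**Model answer**

The objects to be mapped border a fluid space, and labelling requires replacing that fluid many times. Adhesion that suffices at rest may not survive this, so the final map records what withstood preparation. Intestinal glands in culture illustrate the danger: they can leave the dish in magnesium-free buffer, probably because their anchoring proteins need the ion.

Here macrophages would leave the lining, lowering the counts. Uneven loss could invent a regional difference, and no single correction factor would repair it.

I would therefore reject slide-mounted cryosections, which shed and displace these cells, and bare floating slices, which lose them in patches. I would embed the brain in agarose with its ventricles closed and cut 500 µm vibratome slices. With minimal handling, I would drop agarose onto each, set it under a coverslip and remove the coverslip. Staining within this gel keeps density and position close to those in vivo on the dorsal wall, though I would check the deeper ventral surface separately for bare patches and displaced clumps. I would then count against the ZO-1 outline, at evenly labelled depths away from the cuts.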